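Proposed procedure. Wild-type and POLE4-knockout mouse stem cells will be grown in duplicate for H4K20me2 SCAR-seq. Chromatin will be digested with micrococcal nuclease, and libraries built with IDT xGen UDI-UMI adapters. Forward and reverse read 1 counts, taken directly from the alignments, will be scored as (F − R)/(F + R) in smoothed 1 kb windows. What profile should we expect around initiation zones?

Reviewer's comments. Predicting this plot takes two pieces of knowledge: which way the biology leans, and which way the measurement points. The draft assumes the second. Wherever a score subtracts one channel from another, mistaking which is which produces a clean mirror image, just as reproducible as the truth.

The biology is known, since POLE4 loss moderately favours the lagging strand for parental histones. Properly oriented, that gives positive scores left of initiation zones and negative scores to the right. However, xGen UDI-UMI libraries are reported to read out the nascent strand's complement, putting nascent forward fragments into R.

As written, therefore, expect the knockout to run negative on the left and positive on the right, which you would misread as leading bias. A nearly flat wild type and matching duplicates would give no warning. This prediction rests on a methods note citing the manufacturer, and the cause is unknown, so amend the draft as follows.

1. Multiply the score by −1, making it (R − F)/(R + F). Do this in one place only.
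2. Carry MCM2-2A cells through the same immunoprecipitation, adapters and analysis as an independent reference with strong leading bias.
3. Accept the orientation if that reference is negative on the left and positive on the right. Otherwise, if it is mirrored, invert every profile before interpreting the knockout.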